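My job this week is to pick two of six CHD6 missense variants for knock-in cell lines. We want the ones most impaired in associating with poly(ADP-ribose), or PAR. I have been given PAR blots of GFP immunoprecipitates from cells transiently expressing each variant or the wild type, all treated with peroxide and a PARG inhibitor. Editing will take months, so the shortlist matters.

I should measure total PAR induction for every variant against GFP alone before choosing any. Abundant CHD6 sharply lowers peroxide-induced PAR even when PARG is blocked, so a faint lane might belong to a good binder that suppresses well.

If induction is lost, I will pass extracts from untreated cells over equal amounts of immobilized biotin-PAR, wash, and blot for GFP. That gives all variants the same ligand supply. I will shortlist by bound signal relative to input, provided GFP-CHD4 is captured and the GFP-only and biotin-only controls stay clean.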